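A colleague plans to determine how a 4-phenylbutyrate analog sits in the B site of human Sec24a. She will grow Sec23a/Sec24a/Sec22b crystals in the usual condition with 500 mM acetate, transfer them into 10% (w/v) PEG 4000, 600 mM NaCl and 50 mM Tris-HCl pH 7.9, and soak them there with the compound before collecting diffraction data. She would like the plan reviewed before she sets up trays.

The plan is sound. Acetate occupies the B-site arginines in crystals grown this way, so it would be a possible competitor if the compound were added straight to the growth drop. Her soak, however, takes place after transfer into a chloride solution with no acetate, and ligands do bind the site under those conditions. The growth buffer is left behind by the time binding matters, so there is no reason to screen for a new crystallization condition. She should set up the usual trays and soak as proposed.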